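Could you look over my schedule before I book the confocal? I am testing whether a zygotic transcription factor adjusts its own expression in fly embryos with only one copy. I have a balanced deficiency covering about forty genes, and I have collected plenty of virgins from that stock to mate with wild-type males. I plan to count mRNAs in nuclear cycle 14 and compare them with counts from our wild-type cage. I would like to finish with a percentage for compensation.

Book time for one more cage, with deficiency males and virgins from your control stock. This cage should supply your percentage, because its mothers match the controls. Your deficiency females may make eggs that boost even a zygotic gene, disguising partial recovery as full recovery, and extra imaging cannot remove that bias.

Collect from all three cages in parallel. For each direction, calculate R as mean one-copy counts over mean control counts, then take 100 × (2R − 1). Bootstrap embryos for both ratios and their difference. If they disagree, present both and trust the paternal deficiency.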